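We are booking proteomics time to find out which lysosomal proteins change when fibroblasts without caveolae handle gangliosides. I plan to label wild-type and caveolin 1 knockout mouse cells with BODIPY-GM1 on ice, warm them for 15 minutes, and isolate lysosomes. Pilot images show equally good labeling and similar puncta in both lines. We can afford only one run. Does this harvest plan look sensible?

That harvest would probably precede any missorting. Caveolae bud slowly, and the defect emerges after prolonged lipid excess. Keep 5 µM albumin-complexed BODIPY-GM1 on the cells for 3 hours at 37 °C, wash, and chase for 1 hour without probe before harvesting. Simply waiting longer after cold labeling adds no lipid. Retain the 15-minute condition as a control in which genotypes should match. Findings differ among labs, so before paying, image sister dishes live with 20 nM LysoTracker Deep Red and check that loaded knockouts accumulate more probe in lysosomes.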